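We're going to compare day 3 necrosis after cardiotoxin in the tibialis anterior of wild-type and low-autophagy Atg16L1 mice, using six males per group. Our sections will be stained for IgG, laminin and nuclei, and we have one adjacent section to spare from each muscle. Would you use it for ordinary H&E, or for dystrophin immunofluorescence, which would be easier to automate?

The choice matters because you are taking a marker that is trusted in normal animals into abnormal ones. Specificity depends on the conditions in which it was established, and elsewhere other cells can join the labelled group. In worms, the rab-3 promoter looks neuronal in young adults but can drive intestinal expression in older ones, so gut effects may pass for neuronal ones.

For you, the newcomers are living fibres with permeable membranes, which would make mutant necrosis look too extensive. The spare section has to tell them apart from dead ones.

Use H&E. Although the evidence is sparse, fibres throughout most of these mutants' injured muscle can take in IgG and apparently survive, and they internalise dystrophin just as necrotic fibres do. Score blind, calling positive fibres leaky if they retain normal size and shape and peripheral nuclei, with no infiltrate around them. Add a cohort around day 6 to check that the same region holds full-sized, IgG-negative fibres rather than small, centrally nucleated ones.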